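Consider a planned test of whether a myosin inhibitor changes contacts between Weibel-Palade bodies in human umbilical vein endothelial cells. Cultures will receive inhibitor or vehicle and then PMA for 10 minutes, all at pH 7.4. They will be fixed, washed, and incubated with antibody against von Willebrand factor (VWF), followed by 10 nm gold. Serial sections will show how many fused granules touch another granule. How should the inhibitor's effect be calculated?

The usual calculation subtracts the vehicle contact fraction from the treated one, and its weak point is the assumption that labelling has not altered the contacts. That assumption fails when PMA-stimulated umbilical vein cells meet cytochalasin E and anti-VWF antibody together. Contacts then climb from about a tenth to about half, although the drug alone causes no rise and antibody alone only a slight one. Following how the present counts arise shows whether that concern applies.

First, granules open and acquire neighbours while the cells are alive. The chance that a fused granule touches another depends on the conditions during that time. Here the groups share their stimulus and pH, and differ only in the inhibitor.

Second, fixation stops those events and preserves the arrangement.

Third, antibody and gold mark the external VWF. Because the antibody arrives after fixation, it cannot have influenced which granules opened or met. It is a passive label in this design, and the ordinary subtraction is valid.

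The calculation follows directly.

1. Code the samples so that the scorer does not know the treatment.
2. For each group in each experiment, count the labelled fused granules, N, following them through the sections so that each is counted once.
3. Count those touching another granule, C, and calculate p = C/N.
4. Within each experiment, calculate d = p(inhibitor) − p(vehicle).
5. Average d over k independent experiments, with k at least three. Its standard error is the standard deviation of d divided by √k.

This estimates the change in contact among detectable fused granules, since emptied ones may be missed. If contacts rise, live imaging can establish whether the granules also merge.

No extra groups with antibody in the medium are needed. Run the experiment as planned and report the mean difference, with its uncertainty, as the inhibitor's effect on contacts.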